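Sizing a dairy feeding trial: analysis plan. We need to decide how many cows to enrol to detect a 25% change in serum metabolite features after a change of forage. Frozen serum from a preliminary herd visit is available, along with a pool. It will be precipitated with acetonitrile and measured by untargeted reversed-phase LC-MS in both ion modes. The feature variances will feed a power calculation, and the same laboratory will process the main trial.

The variance estimate includes extraction noise, so preparation will be optimised before any sample size is calculated. Direct precipitation can depress and scatter intensities, which would inflate the number of cows required. Metabolites remaining on precipitated proteins are the suspected cause.

The key step is acidifying serum to 1% formic acid by volume ahead of the solvent. Neither a weaker dose nor acid in the final extract is an adequate replacement. We will vortex 36 µL of serum with 4 µL of 10% acid, allow a short, constant time on ice, and add 160 µL of cold acetonitrile. Mixing, 30 minutes of chilling and a 15-minute spin at 16,000 × g and 4 °C will follow.

Support for this step is narrow, so five treated and five untreated pool extracts will be compared. We will keep it if signals strengthen, more features achieve CVs below 30% and 5%, and priority compounds remain intact.

Power will then be calculated from individual cows' sera, prepared exactly as in the main trial. Each polarity will be assessed separately, since both should gain intensity but precision should improve chiefly in positive mode.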